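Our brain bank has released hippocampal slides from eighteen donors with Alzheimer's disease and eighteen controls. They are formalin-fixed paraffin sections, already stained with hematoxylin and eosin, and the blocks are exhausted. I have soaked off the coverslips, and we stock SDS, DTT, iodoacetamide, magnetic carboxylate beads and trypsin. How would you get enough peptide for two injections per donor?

Wash the proteins on the beads before they meet any DTT or iodoacetamide. With this stain, the customary treatment in the lysate can leave as little as a fifth of the normal peptide yield, which could cost you the second injection. Eosin is the suspected cause.

De-crosslink in 2% SDS, 300 mm Tris (millimolar), pH 8. Give the cleared extract ten times its protein mass in beads and 2.5 volumes of acetonitrile, and shake for 10 minutes. Rinse on the magnet with 70% ethanol twice, then acetonitrile once.

Now take the beads up in 80 µL of 50 mM ammonium bicarbonate. Use 10 mM DTT at 50 °C, followed by 20 mM iodoacetamide at 22 °C in darkness, for 45 minutes each. Digest with 1:50 trypsin overnight at 37 °C, and repeat the dose for four hours. Add formic acid to 1%, rebind in 95% acetonitrile, wash with acetonitrile and elute in 2% DMSO.

Support for this order is still narrow, so rehearse on expendable sections, checking by fluorometric assay that stained tissue yields about as much as unstained.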